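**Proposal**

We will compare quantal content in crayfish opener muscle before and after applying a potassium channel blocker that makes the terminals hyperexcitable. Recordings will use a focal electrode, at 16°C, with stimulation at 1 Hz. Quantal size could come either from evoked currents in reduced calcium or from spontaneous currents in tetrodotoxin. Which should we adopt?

**Review**

The second method presumes that events arrive singly. Unrecognised groups inflate the apparent unit and depress the count, much as clumped gene delivery vectors register in light scattering as oversized particles. If treated terminals spontaneously discharge vesicles together, you would underestimate the blocker's effect.

That is unproven here, but hyperexcitable fly terminals retain enlarged minis, probably multivesicular, even when tetrodotoxin or calcium removal stops the giant ones. Adopt the first method. Adjust calcium separately for each condition, as you would for each genotype, to about 80% failures. Take quantal size from the first peak among roughly 100 successes, and compare it with your minis to see whether they are inflated.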